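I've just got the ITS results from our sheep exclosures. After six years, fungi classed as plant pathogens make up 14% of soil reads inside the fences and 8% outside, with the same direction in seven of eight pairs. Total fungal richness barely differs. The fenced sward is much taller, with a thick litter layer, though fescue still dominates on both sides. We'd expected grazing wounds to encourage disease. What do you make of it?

My best bet is that the taller sward and litter favour these fungi more than grazing wounds do. Sheep eat infected leaves before the fungi finish sporulating, whereas ungrazed grass stays humid and accumulates old, infected tissue. Many grass pathogens also enter through stomata or intact surfaces, so they have little need of wounds. Similar richness fits a shift in abundance among much the same fungi.

I would believe the direction provisionally. Seven of eight pairs is suggestive, although a two-sided sign test alone gives about 0.07. A paired test on logit-transformed shares will use the sizes of the differences too.

Whether it means more disease is less certain. Many genera labelled as pathogens, including Alternaria, Fusarium and Phoma-like fungi, live happily on dead grass, so you may be seeing litter decomposers. Their share could also rise because something else fell, such as dung fungi after the sheep were excluded. The label also covers parasites of any plant, so some could be living on forbs or moss beneath the fescue.

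The quickest check is to see which taxa supply the extra six percentage points, and look up their hosts. Specialists on living grass would support greater pathogen pressure, while facultative saprotrophs would point to litter. If one taxon supplies most of the gap, repeat the test without it. That effect is then best described as its own response, and says little about fescue if its host is another plant. Recalculate without the ambiguous genera and specialists on other hosts, then again without dung fungi, and see whether the gap survives. Check too that cores on both sides began at the same layer, since a little extra litter in the fenced samples could produce this pattern.

On your next visit, score lesion area on 20 to 30 randomly chosen fescue tillers per plot, comparing leaves of the same age, and look at some washed roots. Record litter depth, soil moisture and the cover of forbs and moss, and use qPCR on your existing extracts to see whether the leading taxa increased per gram of soil. If you want the mechanism, cross clipping with litter removal in small subplots inside the fences.

For now, I would report that excluding sheep was associated with a higher relative abundance of putative plant pathogens in soil, and save any claim about disease until you have the plant scores.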